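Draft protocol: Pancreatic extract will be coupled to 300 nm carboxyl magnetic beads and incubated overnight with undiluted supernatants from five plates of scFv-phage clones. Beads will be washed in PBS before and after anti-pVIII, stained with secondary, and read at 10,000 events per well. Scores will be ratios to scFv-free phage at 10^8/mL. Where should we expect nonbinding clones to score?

Comments: A reference at one concentration is standing in for unknowns at many. If the stain also marks whatever adheres by chance, that reference understates the background of every substantially richer sample.

Nonbinders with yields close to your control should score about one. Those approaching 10^10/mL will leave more phage on the washed beads and can score well above it, giving a tail of apparent pancreatic binders.

Keeping the free phage present during primary staining can suppress this rise while preserving enough signal for screening. They probably consume antibody that would otherwise label the stuck phage, though this has not been tested. I would revise as follows.

1. Compare control phage at 10^8 to 10^10/mL with and without the first wash, ideally beside a known binder. Continue as below if omitting it gives the more uniform background.
2. Add anti-pVIII at 1 µg/mL to the untouched overnight mixtures, and shake for an hour at room temperature.
3. Spin at 8,000 × g for 10 minutes, wash once in PBS, and stain with about 4 µg/mL secondary.
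4. Divide each geometric mean by the control average across titres, treating two or more as a provisional hit.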